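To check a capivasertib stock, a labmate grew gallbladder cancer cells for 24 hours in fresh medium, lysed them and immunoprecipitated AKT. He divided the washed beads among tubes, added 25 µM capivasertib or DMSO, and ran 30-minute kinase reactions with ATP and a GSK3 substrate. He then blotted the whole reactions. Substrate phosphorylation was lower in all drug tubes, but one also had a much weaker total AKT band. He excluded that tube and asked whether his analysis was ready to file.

His exclusion is sound. Total AKT can fall as a drug response when living cells spend many hours in an ATP-competitive inhibitor, and in that setting a weaker band should not fail a sample. His cells never met the drug. It was added to washed beads after lysis, when the cells could no longer adjust their AKT content.

Total AKT is therefore the proper check on enzyme input. The weak band most likely reflects uneven bead pipetting or a loading or transfer fault. Less enzyme or less loaded sample would give less phosphorylated substrate even without inhibition, so that tube cannot be interpreted with confidence.

He should proceed as usual with the reactions whose AKT bands match. For each, he divides the phosphorylated substrate signal by total AKT, then divides that value by the DMSO value. A decrease clearly beyond the spread of the DMSO replicates shows that the stock inhibits the kinase. He can file that analysis and repeat the excluded reaction with a matched control, resuspending the beads before each transfer.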